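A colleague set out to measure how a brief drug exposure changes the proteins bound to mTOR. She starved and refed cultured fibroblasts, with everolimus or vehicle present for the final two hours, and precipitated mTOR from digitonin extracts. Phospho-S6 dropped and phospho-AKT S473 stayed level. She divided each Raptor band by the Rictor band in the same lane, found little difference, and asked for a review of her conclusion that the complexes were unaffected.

This conclusion could report no change when both partners have declined. Everolimus can reduce recovery of Rictor along with Raptor within two hours, and dividing one by the other cancels the shared loss. Level phospho-AKT offers no protection against this error. Phosphorylation depends on kinases, phosphatases and feedback, while a pulldown shows which associations withstand extraction.

The essential repair is to change the denominator. For Raptor and Rictor separately, she should calculate:

Relative recovery = (partner / precipitated mTOR) with drug ÷ (partner / precipitated mTOR) with vehicle.

She should expect both values to be below one, and then confirm them as follows.

1. Prepare starved, refed vehicle and refed drug cultures. Refeeding alone can add roughly a third to the Rictor signal, so the starved culture helps separate a prevented rise from loss of existing complexes.
2. Starve for twelve hours, with drug present during the last hour and through one hour of refeeding. Associations can take that long to change, although phospho-AKT peaks within minutes.
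3. Measure both partners, phospho-S6 and phospho-AKT from the same lysates.
4. Collect about four or more matched biological replicates, since one blot can miss a modest decline.
5. Verify the loss by reciprocal IP or a second assay. If detection is native, add a denaturing blot to help exclude a masked epitope.
6. Include an ATP-competitive inhibitor at the lowest dose that suppresses substrate phosphorylation. If recovery holds, kinase inhibition alone does not explain the everolimus effect.

Lower Rictor should be described as reduced recoverable association. By itself it does not establish a failed IP, lost mTORC2 signaling or separation inside cells, because weakened complexes may part during lysis. The mechanism is unsettled and the detailed evidence is narrow, so other cells, buffers or feeding schedules need their own test.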